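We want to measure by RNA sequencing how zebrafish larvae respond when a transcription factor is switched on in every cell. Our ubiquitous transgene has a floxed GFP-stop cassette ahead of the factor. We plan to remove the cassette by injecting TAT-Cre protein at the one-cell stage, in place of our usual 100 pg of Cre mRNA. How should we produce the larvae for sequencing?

Most people would inject 100 pg again. But a pool's expression change is roughly the recombined cell fraction times the change per cell, and 100 pg of protein leaves that fraction undetectable. Even 0.5 ng gives mainly mosaics, whereas about 1 ng fully converts most healthy reporter larvae. Whether or not repeated translation explains mRNA's advantage, you need more protein. Start with 2 ng into the cell (2 nL at 1 µg/µL), comparing 0.5, 1 and 5 ng in your line. Sequence carriers that have lost GFP, from the dose yielding the most.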